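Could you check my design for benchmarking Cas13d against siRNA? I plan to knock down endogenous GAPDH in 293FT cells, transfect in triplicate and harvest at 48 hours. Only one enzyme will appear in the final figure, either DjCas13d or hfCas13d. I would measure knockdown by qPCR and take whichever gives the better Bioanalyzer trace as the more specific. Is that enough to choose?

Make the choice by RNA-seq. GAPDH is very abundant, and with such targets DjCas13d can dysregulate hundreds of genes while ribosomal RNA stays intact. hfCas13d disturbs far fewer, yet the traces will probably look alike. You could easily send the more disruptive enzyme into your siRNA comparison.

1. Transfect equal amounts of the two enzyme plasmids, each with a GAPDH guide and separately with a non-targeting guide, keeping your triplicates.
2. Confirm knockdown at 48 hours.
3. Sequence about 25 million reads per sample.
4. Count the genes that change between each enzyme's targeting and non-targeting samples. Analyze the siRNA against its own negative control too.

These counts measure total disturbance, including downstream responses to losing GAPDH, so do not label them all as cleavage events. Loss of an untargeted mCherry reporter would give you a quick ranking with an overexpressed target, but that shortcut is unproven for endogenous genes.

Of the enzymes that lower GAPDH adequately, put the one that changes fewer other genes in your figure.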